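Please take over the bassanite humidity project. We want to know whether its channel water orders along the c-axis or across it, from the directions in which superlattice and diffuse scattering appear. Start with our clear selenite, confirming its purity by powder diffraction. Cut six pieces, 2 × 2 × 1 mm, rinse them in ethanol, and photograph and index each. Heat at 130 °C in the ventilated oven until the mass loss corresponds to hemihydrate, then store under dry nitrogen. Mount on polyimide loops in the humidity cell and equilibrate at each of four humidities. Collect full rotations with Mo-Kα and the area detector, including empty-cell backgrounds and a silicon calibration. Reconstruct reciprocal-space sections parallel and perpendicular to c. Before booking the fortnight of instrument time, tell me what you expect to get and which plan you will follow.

The directions you want to measure only have meaning relative to the bassanite lattice, whereas the crystals being indexed are gypsum. The question is how much of that orientation survives the oven. Dehydration rebuilds the structure and shrinks the solid volume by roughly thirty percent, with bassanite nucleating at many sites. A millimetre-thick piece will probably keep its outline while becoming a white, porous mass of fine needles.

The two structures share calcium sulfate chains, so the needles may inherit a preferred c direction. A sharp fibre texture could even reveal a doubled repeat along c through extra layer lines. However, misaligned domains would spread reflections into arcs and superimpose different transverse directions. That could both mimic and bury the weak scattering from water ordering. Neither the silicon nor the empty cell contains this microstructure, so neither corrects for it.

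The mass endpoint is also ambiguous, because a gypsum core with a soluble anhydrite rim can weigh the same as hemihydrate. Dry nitrogen may remove more channel water, although that should largely reverse in the humidity cell. Rehumidifying will not reunite the crystallites. The ethanol rinse is harmless, and your backgrounds should handle the polyimide and windows.

I therefore expect the present plan to give textured powder or fibre patterns, perhaps changing with humidity, from which the ordering direction could not be assigned securely. I am confident that the pieces will not remain single crystals, though less sure how much alignment they will retain.

I will make two changes. First, I will grow bassanite crystals directly from hot, concentrated chloride solution, filtering hot and rinsing promptly to avoid reversion to gypsum, and accept that they will be smaller. Second, I will index one in the humidity cell during a short trial, checking for sharp bassanite reflections, manageable twinning and measurable scattering between the main peaks. I will book the fortnight for your four-humidity series only once a crystal passes that test.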